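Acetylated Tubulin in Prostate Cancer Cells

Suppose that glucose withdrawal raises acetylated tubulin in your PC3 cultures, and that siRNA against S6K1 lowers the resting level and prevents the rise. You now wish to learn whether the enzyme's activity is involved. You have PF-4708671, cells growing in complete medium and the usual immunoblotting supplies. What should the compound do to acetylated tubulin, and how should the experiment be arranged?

Plan for acetylation to decline with dose and time, and measure S6K1 Thr389 phosphorylation alongside it. It is tempting to predict a rise because stress also inactivates S6K1, or no change because the protein remains. However, stress leaves Thr389 dephosphorylated, while PF-4708671 leaves it hyperphosphorylated, a state reported to favor the nucleus. In the working model, this drains the dephosphorylated, cytoplasmic pool that supports acetylation.

First, tabulate how glucose withdrawal, siRNA and drug each affect the kinase's abundance, activity, phosphorylation and location. Do not treat any two as substitutes unless all four agree.

Second, collect a dose series at about three hours and a time course at about 10 µM. Include matched vehicle controls and separate glucose-free dishes.

Third, probe the same lysates for phospho-Thr389, total S6K1, phospho-S6, total S6, acetylated tubulin and total α-tubulin. Use phospho-S6 to judge inhibition, since a stronger Thr389 band is expected when the drug works.

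Fourth, calculate fold change as (acetylated/total tubulin in treated cells) ÷ (acetylated/total tubulin in controls). No standard effect size exists, so take it from your series.

Fifth, check the pattern. With drug, phospho-S6 and acetylation should decrease as phospho-Thr389 increases. Without glucose, both phosphorylation signals should decrease as acetylation increases.

Sixth, compare with S6K1 depletion and re-expression, remembering that S6K2 can compensate.

Even the expected pattern leaves the mechanism open, because the compound alters activity and phosphorylation together. A need for catalysis or an off-target action could also explain a decline. To distinguish these, treat S6K1-deficient cells, measure nuclear and cytoplasmic S6K1, and compare rescue by kinase-dead, non-phosphorylatable and phosphomimetic variants. The outcomes of these checks are not established.

Support for the drug effect is confined to one cell line, although the requirement for S6K1 is better founded. Do not carry the prediction over to mTORC1 inhibitors, which lower phospho-Thr389, or to other S6K1 inhibitors without measuring that site.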